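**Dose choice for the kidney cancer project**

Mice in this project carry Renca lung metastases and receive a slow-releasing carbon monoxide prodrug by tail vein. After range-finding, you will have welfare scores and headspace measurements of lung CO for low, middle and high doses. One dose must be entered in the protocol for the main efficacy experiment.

The usual first move is to pick whichever dose raises lung CO. Avoid this, because the lung's large natural CO pool can conceal an effective dose.

1. Keep every tolerated dose, since a flat reading does not prove failed delivery.
2. Define a worthwhile slowing of metastasis beforehand, to keep the choice unbiased.
3. Image weekly in a pilot comparing each dose with its CO-depleted product, which isolates the effect of CO.
4. Advance the lowest tolerated dose that meets your target with a 95% confidence interval excluding no effect, because going higher may add needless risk.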